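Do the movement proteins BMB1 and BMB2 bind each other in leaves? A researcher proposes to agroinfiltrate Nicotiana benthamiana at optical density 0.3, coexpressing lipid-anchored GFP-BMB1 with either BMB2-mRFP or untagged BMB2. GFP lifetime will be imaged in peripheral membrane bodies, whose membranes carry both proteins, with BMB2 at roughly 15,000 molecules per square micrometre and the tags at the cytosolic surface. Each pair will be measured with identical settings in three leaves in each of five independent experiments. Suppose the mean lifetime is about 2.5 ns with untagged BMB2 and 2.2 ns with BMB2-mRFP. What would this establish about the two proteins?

Your drop from 2.5 to 2.2 ns corresponds to about 12% energy transfer. That responds to any mRFP within several nanometres of GFP, whether or not the proteins bind, so we need to know what unbound neighbours would give.

At 15,000 molecules per square micrometre, acceptors are roughly 8 nm apart, and a randomly placed GFP has its nearest one about 4 to 5 nm away. The Förster radius is about 5 nm, and both tags are confined to the same membrane face. Allowing a closest approach of 5 to 6 nm, I roughly estimate 20 to 35% transfer by chance. Incomplete mRFP maturation or different tag heights could easily bring that down to your 12%. Untagged BMB2 controls for the membrane environment, but without an acceptor it cannot reveal this background.

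The result would establish that the proteins lie close together in the same crowded membranes, but it would not establish binding, because you could see the same drop without any. Compare an unrelated GFP-tagged membrane protein that enters these bodies with similar tag height, at matched BMB2-mRFP density. Transfer clearly above that baseline, ideally lost in a BMB1 mutant that still localises there, would support binding.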